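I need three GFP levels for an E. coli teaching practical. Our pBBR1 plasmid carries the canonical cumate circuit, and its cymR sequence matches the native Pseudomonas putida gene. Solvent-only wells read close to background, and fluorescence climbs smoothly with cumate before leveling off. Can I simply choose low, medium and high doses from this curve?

Yes, you can. Extra leak and a compressed dose range are concerns when a pBBR1 circuit uses the evolved repressor CymR^AM, with its S110G and A171V substitutions. Your native gene already encodes Ser110 and Ala171, so there is nothing to revert.

For each well, calculate (fluorescence − blank fluorescence)/(OD600 − blank OD600). Choose one dose clearly above baseline, one near the middle of the rise and one at the plateau. Have the students include a solvent-only well and use the same medium and induction time that you did.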